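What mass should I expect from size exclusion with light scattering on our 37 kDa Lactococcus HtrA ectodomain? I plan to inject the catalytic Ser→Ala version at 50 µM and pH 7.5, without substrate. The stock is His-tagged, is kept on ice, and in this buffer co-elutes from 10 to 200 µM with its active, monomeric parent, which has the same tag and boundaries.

You are weighing a disabled enzyme in place of the working one, which misleads whenever the disabling change also alters assembly. That can happen with HtrA: replacing the catalytic serine can turn a monomeric ectodomain into a mostly hexameric preparation, for reasons still unknown. Stripping out ligands cannot exclude an effect of the mutation, so the wild type has to be the reference.

For that error to arise, though, the two proteins must behave differently, and your stock already matches its active parent in this buffer, at loads on both sides of yours. That makes it an acceptable substitute.

Inject it as planned and expect about 37 kDa. Although many HtrAs are trimers, a monomer is a reasonable resting state for a Gram-positive ectodomain.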